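Staining for βIII-tubulin is meant to show how much nerve fibre grows from a piece of cultured retina. It serves well while fibres are the only things stained. Retina previously starved of blood, however, sends out more support cells, and some bear the same protein, padding the total.

A standard PCR is meant to sort Listeria into serotypes by band pattern. It handles most common strains, but certain others have gained or lost marker genes and land in the wrong group. The mechanisms differ, yet both tests falter on material more varied than that behind their reputations.

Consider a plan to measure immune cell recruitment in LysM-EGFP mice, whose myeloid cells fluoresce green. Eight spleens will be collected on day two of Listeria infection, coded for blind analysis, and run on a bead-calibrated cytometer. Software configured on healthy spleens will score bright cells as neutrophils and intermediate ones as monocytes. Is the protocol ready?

Once again, a lone signal is classifying material unlike that used to define it, and different populations may now give the same reading. Monocytes that brighten would pad the neutrophil total as support cells pad the nerve fibres. Dim young neutrophils would be misfiled like bacteria missing a marker. Either would distort the account of which cells were recruited.

For this infection the problem is known: once it is established, splenic neutrophils and inflammatory monocytes shine about equally. The protocol needs three antibodies, against CD11b, Ly6G and Ly6C. Among cells bearing CD11b, count those with Ly6G and intermediate Ly6C as neutrophils, and those with high Ly6C but no Ly6G as monocytes. Run healthy controls at the same settings, and use brightness alone only in conditions where those antibodies confirm that it separates the two.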